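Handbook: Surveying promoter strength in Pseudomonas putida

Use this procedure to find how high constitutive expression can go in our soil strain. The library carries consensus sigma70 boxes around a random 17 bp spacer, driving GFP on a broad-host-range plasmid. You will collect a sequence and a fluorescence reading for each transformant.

1. Also clone the pool without boxes, and a 15 bp spacer library. In E. coli, with mVenus on p15A, this design skews bright and dim clones alike, so comparing those reveals no problem. Pseudomonas needs its own check.
2. Count colonies, matching DNA amounts and competent cells so that yields are comparable.
3. Compare each position's motif frequencies with controls and chance, even with weak translation, which may offer no protection.
4. If only the main library is skewed, stronger variants may be missing. Treat it as selected and report its maximum as a lower bound.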